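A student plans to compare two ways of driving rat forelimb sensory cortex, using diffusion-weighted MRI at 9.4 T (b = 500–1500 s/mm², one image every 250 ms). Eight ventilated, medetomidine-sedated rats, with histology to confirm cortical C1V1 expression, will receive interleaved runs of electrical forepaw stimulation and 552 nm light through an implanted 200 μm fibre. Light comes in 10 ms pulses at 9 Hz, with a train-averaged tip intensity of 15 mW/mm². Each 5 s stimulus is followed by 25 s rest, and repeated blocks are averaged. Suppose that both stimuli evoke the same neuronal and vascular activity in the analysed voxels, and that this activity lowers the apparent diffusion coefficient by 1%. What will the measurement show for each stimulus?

Since both stimuli evoke the same activity, both should lower the apparent diffusion coefficient (ADC) by about 1%, with recovery during the rest period. For a cortical ADC of roughly 0.7 × 10⁻³ mm²/s, the diffusion change alone raises the signal by about 0.35% at b = 500 s/mm² and about 1% at b = 1500 s/mm². Any accompanying BOLD change should be shared by the two conditions.

What could break the match is that light also deposits heat. Water diffusion increases by roughly 2–2.5% per degree, so warming of around 0.4–0.5 °C across the analysed voxels would cancel the response. Because this warming is locked to the stimulus, averaging blocks would not remove it.

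The dose, however, is small. A 200 μm fibre has a tip area of about 0.031 mm², so 15 mW/mm² corresponds to about 0.47 mW. That figure is already averaged over the train, and each 5 s stimulus delivers only about 2.4 mJ. In that time, scattering and conduction spread the heat over a millimetre or more, involving roughly 10 mm³ of tissue or more. With a heat capacity near 3.6 mJ per mm³ per degree, the average rise is roughly 0.05 °C, and perhaps 0.1–0.2 °C right at the tip. The 25 s rest lets most of this dissipate before the next block.

The thermal contribution to the voxel ADC is therefore roughly +0.1%, somewhat more beside the fibre and less further away. It is much smaller than the activity-related change, and because it raises ADC, it cannot imitate the decrease.

The measurement should show a stimulus-locked ADC fall of about 1% for both forepaw and optical stimulation, with similar time courses. The optical response may be marginally smaller next to the tip, but the two will be essentially the same.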